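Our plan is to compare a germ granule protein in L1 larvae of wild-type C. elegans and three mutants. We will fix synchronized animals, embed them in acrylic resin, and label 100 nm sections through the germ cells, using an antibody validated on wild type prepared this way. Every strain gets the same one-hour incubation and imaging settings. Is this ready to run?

I'm applying one schedule to several samples with tough exteriors, which makes me think about access. Enclosed targets are easily undercounted, as when coarsely ground kidney stones culture negative, probably because the microbes stay inside the pieces. With whole L1s opened by pronase, some strains take far longer than others, so a shared time can shut antibody out and imitate protein loss.

That requires a covering between antibody and antigen, however. My knife will pass through the germ cells themselves, and the antibody will meet the cut face in every strain. There is no digestion to adjust. I'll run the plan as written, with one hour for all four and identical imaging settings.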